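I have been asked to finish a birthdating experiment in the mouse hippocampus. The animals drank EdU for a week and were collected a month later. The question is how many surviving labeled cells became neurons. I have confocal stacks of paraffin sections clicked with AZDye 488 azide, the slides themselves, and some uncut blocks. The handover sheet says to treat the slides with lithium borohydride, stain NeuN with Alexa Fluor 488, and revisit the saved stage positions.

What would a newborn astrocyte look like under that plan? Its nucleus would still be green from EdU, because the clicked dye withstands repeated borohydride treatment, unlike Alexa Fluor 488 on an antibody. NeuN is largely nuclear, so I would call that astrocyte a neuron. My neuronal fraction could approach 100% regardless of fate. Optical sectioning cannot help when both signals occupy one nucleus.

On the existing slides, then, the 488 line belongs to EdU permanently. I will detect NeuN with Alexa Fluor 647, scan sequentially, and align the stacks on the DNA stain. If I must use green NeuN, I will cut new sections, image the antibody, and bleach with 1 mg/mL lithium borohydride for 15 minutes. Once I have seen that the signal is gone, I can click without any noticeable penalty.

I have no measured figure for how much EdU fluorescence survives, only qualitative evidence. A neighboring section processed without NeuN antibody will show what share of EdU nuclei cross my NeuN threshold anyway, which estimates my false-positive rate.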